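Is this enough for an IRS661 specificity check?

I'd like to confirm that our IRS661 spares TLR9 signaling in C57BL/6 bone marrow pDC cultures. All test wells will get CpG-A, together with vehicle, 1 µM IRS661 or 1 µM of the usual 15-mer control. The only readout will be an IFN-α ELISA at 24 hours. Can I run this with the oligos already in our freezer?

Yes, you can. That 15-mer causes trouble when you measure IL-6 or leave out the agonist, because it induces IL-6 and some IFN-α on its own in these cultures. At 5 µM, it also lowers polyU-driven IFN-α. Such experiments call for an IRS661 scramble checked against vehicle.

You are measuring only CpG-A-driven IFN-α at 1 µM, where the 15-mer has little effect and remains a reasonable control. Run the plate as planned, and if IFN-α is similar in all three groups, conclude that IRS661 spares this TLR9 response.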